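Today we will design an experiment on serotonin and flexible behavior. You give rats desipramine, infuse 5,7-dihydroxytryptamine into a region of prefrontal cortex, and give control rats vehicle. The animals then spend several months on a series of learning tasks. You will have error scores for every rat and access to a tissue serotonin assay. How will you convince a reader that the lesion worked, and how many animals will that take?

Above all, operate on a separate cohort, with identical infusions and its own shams, and collect those brains when your decisive behavioral stage begins.

Why pay for extra rats when you get brains at the end anyway? A cortical infusion leaves most raphe cell bodies alive, and serotonin comes back, probably as axons regrow. In orbitofrontal cortex, expect to be down by about four fifths at three weeks and back around sham level after three months. Medial prefrontal cortex loses about nine tenths and recovers only partway. Your final assay can therefore miss the entire orbitofrontal effect.

So draw a calendar in weeks since surgery and place each task on it. Put the important tests first, because a late null result might only mean that serotonin has returned. If your claim needs lasting depletion, book another collection at the end of that period.

Now size the verification cohort. For 80% power at a two-sided alpha of 0.05, each group needs about 16 × (SD/difference)² + 1 rats. Suppose your SD is 30 percentage points. An 80-point deficit takes four per group, while a 10-point remnant takes 145. Use your own variance and add spares for losses.

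Measure noradrenaline, dopamine and neighboring cortex too, testing raw concentrations against shams. Resist using the neighboring region as an internal control, since medial prefrontal serotonin can rise after an orbitofrontal lesion.

When the final brains look normal, report that as a description of recovery. Do not drop those rats or call the surgery a failure. Your early cohort vouches for the procedure, though it cannot vouch for each individual.

Finally, these planning values come from limited evidence in males of one strain, with early and late animals treated somewhat differently. The curve between is unknown, and a modest deficit might linger. Pilot the timing for another dose, region or species.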